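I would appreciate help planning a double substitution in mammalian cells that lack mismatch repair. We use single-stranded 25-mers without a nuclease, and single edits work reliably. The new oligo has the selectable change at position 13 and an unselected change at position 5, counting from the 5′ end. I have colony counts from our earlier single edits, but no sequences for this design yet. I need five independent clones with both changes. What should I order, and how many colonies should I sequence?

The usual approach is to order an ordinary backbone, perhaps with a protected end, and assume that both changes travel together. Mostly they do not. An endonuclease apparently removes the first six to eight nucleotides after annealing. A terminal cap may give more colonies, but it barely changes the share with both edits.

1. Make position 13 a locked nucleic acid and keep position 5 as DNA.
2. Make linkages 5–6, 6–7 and 7–8 phosphorothioate, and leave the others phosphodiester. This placement matters most. Expect retention in most colonies, against roughly a tenth without protection. A block further inward leaves cleavable bonds beside the mutation and may lose about half.
3. Pilot protected and plain oligos together, plating generously because the extra mismatch lowers yield. Compare resistant colonies per cell multiplied by p, the fraction with both changes.
4. Choose n so that Binomial(n, p) gives at least five clones with 95% probability. Ten colonies suffice if p is at least 0.7. Keep spares.

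The evidence covers one locus and one 5′ position, so rely on your own estimate of p.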